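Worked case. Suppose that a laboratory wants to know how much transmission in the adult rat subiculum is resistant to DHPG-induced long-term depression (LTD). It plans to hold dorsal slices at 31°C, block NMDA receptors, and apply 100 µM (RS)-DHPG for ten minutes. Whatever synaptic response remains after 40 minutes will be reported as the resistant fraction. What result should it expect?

The design defines resistance as whatever survives a treatment. Such a remainder has two possible components: what cannot respond, and what would have responded to more. Using a dose that saturates receptor assays does not necessarily remove the second, because a tissue's lasting response can follow a different concentration curve.

Neighbouring CA1 gives grounds for caution. In adult rats, 100 µM induces only about half the attainable LTD, with an EC50 near 120 µM dorsally and 70 µM ventrally. Roughly four fifths of the dorsal response survives that dose, whereas a little under half survives a maximal one, about 1 mM. Since the reason for this high requirement is unknown, the figures cannot simply be transferred to the subiculum. The reasonable expectation is a large remainder, with a suspicion that much of it would be wrongly labelled resistant.

A concentration series settles the matter. Separate slices should receive vehicle or 10, 30, 100, 300, 1,000 or 3,000 µM. The high doses are best dissolved directly in saline (3.7 mg per 20 mL for 1 mM) and checked for pH. Their selectivity needs confirming, through stable fibre volleys and prevention by combined mGlu1 and mGlu5 antagonists. If the subiculum resembles CA1, depression should deepen well beyond 100 µM and be similar at 1 and 3 mM. Only the response remaining at a demonstrated plateau should be called resistant to a single application.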